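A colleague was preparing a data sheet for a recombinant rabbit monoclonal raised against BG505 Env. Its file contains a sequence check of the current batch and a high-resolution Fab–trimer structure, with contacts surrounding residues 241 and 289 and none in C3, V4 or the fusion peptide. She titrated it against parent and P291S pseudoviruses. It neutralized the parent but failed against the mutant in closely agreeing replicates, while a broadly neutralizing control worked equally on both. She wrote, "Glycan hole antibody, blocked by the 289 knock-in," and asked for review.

Approve the description and finish the ordinary comparison of the two viruses. No additional mutants are needed for this data sheet.

Escape by P291S becomes misleading when it is used to locate an unknown epitope. The mutation blocks antibodies to the neighboring C3/V4 site as well as those to the 241/289 hole. An unmapped serum or monoclonal would therefore need separate 241, 289 and 465 knock-ins, tested alongside C3/V4 mutants and interpreted together.

Here, the structure has already located the epitope. It puts the Fab on the hole and shows no contact with C3/V4. The reagent is also a single antibody of verified sequence, so there is no second specificity in the tube to account for the loss. Her assay asks whether a known hole antibody tolerates the knock-in, and it answers that directly.

She can complete the record as follows.

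1. Normalize the readings to the virus-only and cell-only wells, and fit the parent curve to obtain its IC50.
2. Record the mutant IC50 as greater than the highest concentration tested, since that curve never reached half inhibition.
3. Calculate relative activity as 100 × parent IC50 / mutant IC50. Putting the highest tested concentration in the denominator gives an upper bound, which should be written with a "less than" sign.
4. Check that this bound falls below 50%. Her replicates agree closely, so the usual cutoff is suitable.
5. Show the broadly neutralizing control beside the result. Its unchanged potency argues against a mutant stock that is simply harder to neutralize.
6. Cite the structure for the binding site and the titration for the escape.

Her phrase "blocked by the 289 knock-in" describes exactly what she measured, and the sheet can go out with that wording.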